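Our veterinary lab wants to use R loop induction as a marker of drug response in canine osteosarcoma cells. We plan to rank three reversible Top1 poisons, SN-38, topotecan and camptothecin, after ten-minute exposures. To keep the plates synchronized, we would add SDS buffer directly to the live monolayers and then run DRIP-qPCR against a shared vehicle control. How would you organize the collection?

Wash each compound off with PBS, allow exactly 15 minutes in plain growth medium at 37°C, and only then add SDS. Stagger the plates, including vehicle, to keep that interval constant.

The pause lets Top1 close the DNA it has opened. Direct lysis strands those breaks, which are thought to destabilize neighboring hybrids during extraction, so an effective poison could look inactive and distort your ranking. This timing is borrowed from human cancer cells, so first try each compound with and without the pause, looking for stronger induction with it.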